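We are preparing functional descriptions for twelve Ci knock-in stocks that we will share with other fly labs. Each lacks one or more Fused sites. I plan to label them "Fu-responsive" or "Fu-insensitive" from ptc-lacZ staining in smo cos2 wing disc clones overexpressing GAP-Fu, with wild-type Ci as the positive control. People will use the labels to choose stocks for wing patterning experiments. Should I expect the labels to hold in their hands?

Your "insensitive" labels may not hold. Removing Cos2 can leave a responsive site variant flat or lower under GAP-Fu, even while your positive control rises.

Compare every allele with its own cos2 clones lacking GAP-Fu. If it and wild type both rise, label it responsive. For the rest, express GAP-Fu in smo clones that keep Cos2, and compare anterior-posterior borders in normal and kinase-inactive fu^(mH63) discs. Fu activates even variants missing several sites at that border. Reserve "insensitive" for stocks that show no response in either follow-up.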